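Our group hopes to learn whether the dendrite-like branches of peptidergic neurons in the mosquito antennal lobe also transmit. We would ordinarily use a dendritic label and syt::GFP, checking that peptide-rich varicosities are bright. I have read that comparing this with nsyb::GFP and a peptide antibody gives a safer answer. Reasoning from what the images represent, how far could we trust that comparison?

A fluorescent punctum appears wherever enough tagged vesicle protein gathers to exceed background. A synapse with too little tag stays invisible, and tag gathered away from a synapse still glows.

The first error occurs with syt::GFP in larval Drosophila CCAP neurons. Peptide-rich fibres are bright, but midline arbors that make clear-vesicle outputs are nearly blank and so look purely receptive. Take that as grounds for checking your mosquito cells, without presuming the outcome.

A second tag can expose what the first misses, and nsyb::GFP does label more of those fly arbors. Therefore, drive each reporter in separate mosquitoes, stain for GFP and peptide under matched conditions, and compare the questionable branches with peptide-rich ones in each brain. Look for nsyb::GFP where both peptide and syt::GFP are lacking.

Both errors can survive this comparison. In the fly, peptide-free nsyb::GFP also appears in primary neurites, presumably as cargo on the move, and its midline labelling is weak and partial. A positive thus supplies a candidate, while two negatives show only that nothing was detected.

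Use the comparison to choose branches for immunogold electron microscopy, and call them outputs when you find clustered clear vesicles or a dense bar opposite a postsynaptic thickening.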